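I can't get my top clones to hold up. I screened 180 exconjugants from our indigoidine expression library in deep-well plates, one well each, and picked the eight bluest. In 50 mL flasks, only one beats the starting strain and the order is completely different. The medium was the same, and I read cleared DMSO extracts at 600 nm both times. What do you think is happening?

Most likely you picked the luckiest wells. With 180 single measurements, the top eight are enriched for favorable noise, and they fall back on retesting. Inoculum size, clumping and edge evaporation can easily outweigh real differences between clones.

The change of format may add to this, because deep wells usually supply less oxygen and can favor different expression levels. Indigoidine also fades, so a single harvest can catch clones on different sides of their peak.

To distinguish these, regrow the eight and the parent in four randomized wells each and in triplicate flasks, using the same standardized seed cultures and two or three harvest times. Scattered replicates indicate noise, while consistent but different rankings indicate a format effect. If clones have lost production in both formats, restreak and check the insert. Keep the interval from extraction to reading fixed, and dilute dark extracts into the linear range.

For noise, rescreen the top 40 or so in triplicate, or all 180 if the parent's scatter spans most of the original range. Put six parent wells on every plate and rank against their median. For a format effect, reduce the fill volume and add a glass bead, or use 24-well plates.

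Keep your one flask winner, but treat it as provisional until it wins again on another day.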